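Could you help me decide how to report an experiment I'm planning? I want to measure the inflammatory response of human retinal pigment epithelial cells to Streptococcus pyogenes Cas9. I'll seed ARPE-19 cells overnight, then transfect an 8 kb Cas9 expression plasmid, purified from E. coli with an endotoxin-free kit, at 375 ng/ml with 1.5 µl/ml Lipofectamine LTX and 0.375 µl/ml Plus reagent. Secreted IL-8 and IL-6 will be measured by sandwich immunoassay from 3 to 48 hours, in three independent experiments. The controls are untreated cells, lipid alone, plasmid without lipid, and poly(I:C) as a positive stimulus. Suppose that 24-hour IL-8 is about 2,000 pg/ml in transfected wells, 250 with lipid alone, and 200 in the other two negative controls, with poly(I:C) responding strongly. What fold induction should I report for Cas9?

Lipofection carries bacterially produced DNA into endosomes and the cytosol, where innate DNA sensors can trigger cytokine release whatever the plasmid encodes. Removing endotoxin doesn't prevent this. Lipid alone delivers no DNA, and naked plasmid barely enters cells, so neither controls for it, and delivered DNA could plausibly explain your entire increase.

You therefore can't report a fold induction for Cas9. You could report that transfecting the plasmid raised 24-hour IL-8 about eightfold over lipid alone (2,000/250). Add a size-matched plasmid that makes no Cas9, ideally the same construct with an early stop codon, prepared and transfected identically. The ratio between those two transfections will estimate Cas9's contribution.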